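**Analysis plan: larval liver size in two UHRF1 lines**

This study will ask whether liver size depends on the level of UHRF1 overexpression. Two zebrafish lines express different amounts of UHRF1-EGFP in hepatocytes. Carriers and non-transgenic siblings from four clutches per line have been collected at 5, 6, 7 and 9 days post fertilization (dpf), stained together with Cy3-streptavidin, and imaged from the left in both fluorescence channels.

**Outcome.** Projected left-lobe area, excluding gut and yolk, will be traced from EGFP in carriers and Cy3 in siblings at all ages, subject to validation. Cy3 alone is unsuitable because it reports endogenous biotin, and UHRF1-overexpressing livers can lose this signal by 7 dpf while siblings retain it. Unequal loss between lines could mimic a dose effect on size.

**Validation.** Within each line, 5 dpf carriers will be traced independently in both channels to obtain d = ln(EGFP area / Cy3 area). Acceptance requires that d show no dependence on size and that the confidence interval of exp(mean d) fall within a preset margin around one, much smaller than the effect of interest. Otherwise, histological sections will be measured.

**Unstained livers.** Carriers lacking Cy3 will remain in the analysis. Where accompanying siblings stain normally, this loss will be tabulated as a separate phenotype.

**Limits.** Evidence for exchanging labels is confined to one model at 5 dpf. Some 9 dpf livers will be examined anatomically for tissue that EGFP misses, and every comparison will specify its labels.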